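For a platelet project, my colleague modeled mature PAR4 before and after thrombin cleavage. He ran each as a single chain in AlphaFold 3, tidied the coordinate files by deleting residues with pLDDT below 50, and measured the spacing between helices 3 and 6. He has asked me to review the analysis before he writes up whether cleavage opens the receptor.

The measurement is reasonable, but the tidying may have concealed what produced the spacing. AlphaFold 3 sometimes threads a receptor's unstructured C-terminus into the pocket used by G proteins and arrestin. In a cleaned file, helices built around that segment would appear to have opened unaided.

He should reopen the raw files and check whether the wider models contain inserted tails, because the extent of this behavior in PAR4 is uncertain.

The essential revision is to resubmit both forms with the tail removed. They should terminate at one shared position shortly beyond helix 8, with around 100 models for each. That helix should remain folded, and moving the cut slightly should preserve the answer. He can then repeat his measurements, noting whether the N-terminus occupies the ligand pocket.

If the forms differ only when the tail is present, he cannot credit cleavage alone. If they differ without it, he can propose a conformational effect and test it by mutation, while acknowledging that truncation also removes any real regulation by the tail.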